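On a quick reading, I'd have said that human UDP-glucose dehydrogenase purified from bacteria simply needs a lot of substrate. In fact a host metabolite clings to it through dialysis and favours the inactive form, raising the apparent requirement until borate strips it off.

I also read that glioblastoma cells grown with platelet lysate can have interferon signalling running before any treatment. Cutting back the supplement doesn't necessarily silence it, so the advice is to change medium. Neither baseline is as untouched as its label says.

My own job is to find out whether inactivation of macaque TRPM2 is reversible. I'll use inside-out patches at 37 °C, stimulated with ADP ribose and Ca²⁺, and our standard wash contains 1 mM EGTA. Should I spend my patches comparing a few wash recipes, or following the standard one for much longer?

I would be treating "washed" as "unoccupied", although a sensitive enough system responds to whatever is left. The inactivated channel could be my contaminated enzyme, and the wash, with 1 nM Ca²⁺, my stimulating medium. Human TRPM2 stays inactivated at that level, probably by trapping Ca²⁺. I can only suspect this of macaque, since zebrafish channels recover well, but a long blank recording could mislead me into claiming irreversibility.

I'll compare recipes. Each patch gets EGTA and then, for an equal time, 10 mM CDTA without Mg²⁺ or ADP ribose, the low picomolar condition that partly restores human channels. I'll probe with 1–2 s pulses. If EGTA suffices, I'll keep it. Recovery only after CDTA would support trapping, although CDTA might also strip other metals.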